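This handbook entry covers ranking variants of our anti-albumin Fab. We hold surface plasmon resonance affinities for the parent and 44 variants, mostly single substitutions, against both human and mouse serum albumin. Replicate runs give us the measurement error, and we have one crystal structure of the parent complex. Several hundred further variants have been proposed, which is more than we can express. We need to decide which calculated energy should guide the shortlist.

Each calculated energy comes from two programs, one that builds the variant's coordinates and one that scores them. Comparing scores on a single set of models can therefore make a good score look useless. The builder alone can change a correlation as much as twofold.

1. Reserve some measured variants, so that the final choice gets an independent test.
2. **Build about 20 models of every variant and the parent with both Rosetta and another builder, such as Modeller.** Use the same template and subsequent minimization to isolate the builder's effect. This step matters most, because averaging keeps shared errors, side-chain repair leaves the backbone alone, and minimization adjusts structures only locally.
3. Run FoldX, statistical potentials and MM-GBSA on both sets, each with its usual preparation for fairness. Average per variant and correlate with ΔG = RT ln Kd.
4. Plot correlation against the number of models averaged, bootstrapping models for error bars. A rising curve calls for more models. Check pairwise heavy-atom RMSD, since very similar models may indicate narrow sampling.
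5. Inspect human and mouse albumin separately before pooling, because offsets between antigens can even reverse a pooled correlation.
6. Repeatedly correlate two copies of the measured energies, each with Gaussian experimental error added. This shows roughly the best agreement the assay permits.
7. Compare builder and score pairs by bootstrapping variants, then test the winner on the reserved set, because the best of many pairs is partly lucky.
8. Express a large, varied shortlist, because individual predictions often fail.

Do this before molecular dynamics or refitting energy weights, which cost more and may do no better. Evidence for the size of the builder effect is narrow, so rely on step 7 for our Fab. Variants that change binding orientation may need docking.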